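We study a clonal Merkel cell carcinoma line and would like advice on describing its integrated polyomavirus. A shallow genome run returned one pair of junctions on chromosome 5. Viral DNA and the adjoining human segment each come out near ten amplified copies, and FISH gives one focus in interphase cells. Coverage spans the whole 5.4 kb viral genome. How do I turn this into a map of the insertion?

Your results support repeats of viral plus human DNA, but they do not place all ten copies in them. Purely viral tandem repeats add only two host junctions, which sparse reads may miss. Neither a lone focus nor agreeing depths rules them out.

Build the map from two further measurements on one passage. First, prepare a virus-probed Southern blot with a noncutter, to look for episomes, and a separate single-cutter digest. In the latter, head-to-tail copies collapse into a band near 5.4 kb, and alternating copies appear at the predicted junction sizes. The proportion of signal in junction bands, multiplied by ten, estimates the copies belonging on your map.

Second, do fiber-FISH with distinct colors for virus and chromosome 5, plus a DNA stain. Classify around a hundred viral fibers as alternating or virus-only. The longest alternating runs should roughly match your calculation. Show any virus-only array separately, with its position unassigned.

This precaution is borrowed from HPV lines, and evidence for your virus is thin, so let those two assays decide.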